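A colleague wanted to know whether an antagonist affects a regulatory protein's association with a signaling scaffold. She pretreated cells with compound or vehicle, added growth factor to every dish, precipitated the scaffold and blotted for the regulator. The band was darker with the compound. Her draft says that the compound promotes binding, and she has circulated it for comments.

That conclusion needs unstimulated cells. If the growth factor normally breaks up the complex, a compound that merely prevents the breakup also gives a darker band, and the difference can persist through lysis and washing. She should follow binding over time with growth factor alone, then pick a point when any change is complete. There she should compare both pretreatments with their own unstimulated controls in three independent experiments, dividing regulator by precipitated scaffold. Equal resting ratios, followed by a fall only with vehicle, would mean that her draft should say "prevents release."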